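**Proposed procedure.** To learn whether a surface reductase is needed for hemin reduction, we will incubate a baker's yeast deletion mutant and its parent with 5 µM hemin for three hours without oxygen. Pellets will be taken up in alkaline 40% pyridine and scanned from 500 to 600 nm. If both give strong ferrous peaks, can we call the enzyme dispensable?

**Reviewer's comments.** The design assumes that cells remain sound through an aggressive treatment. Damage grows with dose and time, and can take over a measurement before it is made. Mouse cerebellar interneurons given a calcium indicator gene, for example, can degenerate for unknown reasons before the customary imaging date.

Your treatment is the extraction. Yeast exposed to 40% pyridine give a rising ferrous signal, probably because lysis frees reductants. Even an inactive mutant could then produce a peak, and you would dismiss an enzyme that matters. At 10–20%, the signal holds fairly steady, NaOH notwithstanding, so amend the procedure as follows.

1. Sample throughout the incubation, so that you can compare slopes.
2. Release bound heme with 10% pyridine in 0.2 M NaOH for just 1–2 minutes.
3. Spin immediately and transfer the supernatant.
4. Raise this cell-free extract to 20% pyridine, seal it anaerobically, and take four scans within 15 minutes, which should agree.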